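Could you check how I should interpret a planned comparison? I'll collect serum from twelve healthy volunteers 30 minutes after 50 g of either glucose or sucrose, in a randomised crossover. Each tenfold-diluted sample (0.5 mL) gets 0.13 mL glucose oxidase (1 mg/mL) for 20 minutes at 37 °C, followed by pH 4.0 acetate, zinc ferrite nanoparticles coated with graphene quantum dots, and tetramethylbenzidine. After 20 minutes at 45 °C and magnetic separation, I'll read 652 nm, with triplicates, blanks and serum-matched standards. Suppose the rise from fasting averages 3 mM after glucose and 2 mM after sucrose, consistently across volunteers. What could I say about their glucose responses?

The assay gets its selectivity from glucose oxidase, which produces the peroxide that the nanoparticles then use to oxidise tetramethylbenzidine. Other sugars could in principle add colour after the sucrose drink, but they would need to supply a sizeable fraction of 1 mM in glucose equivalents to alter the comparison. Sucrose is hydrolysed at the intestinal brush border, so very little circulates intact. Fructose is largely cleared by the gut and liver, leaving roughly a few tenths of a millimolar at most in peripheral serum. Both are very poor substrates for the oxidase, and neither replaces peroxide in the nanoparticle reaction. Their contribution should be negligible.

Serum can also suppress colour, because urate and ascorbate reduce the oxidised dye and traces of catalase consume peroxide. Serum-matched standards and each volunteer's fasting value account for most of this. Fructose can raise urate, but probably by only some tens of micromolar at this dose, far short of the 1 mM difference. With unhaemolysed samples separated promptly, such interference is unlikely to change the reading.

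The result is also physiologically sensible. Fifty grams of sucrose yields only about 26 g of glucose, and its fructose contributes relatively little to blood glucose within half an hour. The rise need not be exactly half as large, since gastric emptying and insulin make the response less than proportional to dose.

The supported conclusion is that, in these healthy volunteers, 50 g of sucrose raised serum glucose at 30 minutes by about 1 mM less than 50 g of glucose did, giving a rise about two-thirds as large. This can be reported as a real difference in glucose concentration for equal masses of sugar. It applies to that time point, since peak height, total response and glycaemic index would require a full time course.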